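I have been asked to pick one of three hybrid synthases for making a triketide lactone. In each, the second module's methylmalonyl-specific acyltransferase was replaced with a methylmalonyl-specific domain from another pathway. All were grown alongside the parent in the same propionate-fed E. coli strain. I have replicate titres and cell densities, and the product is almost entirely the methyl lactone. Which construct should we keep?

I will rank the hybrids by methyl lactone titre against the parent, checking that growth was similar and that the differences exceed replicate scatter.

Could precursor supply be misleading me? That happens when an incoming domain prefers malonyl-CoA, which is scarce in propionate-fed cells. Such a domain needs MatC, MatB and malonate before it can be judged. These three all use methylmalonyl-CoA, however, which is exactly what our feed provides. Methyl lactone is the intended product, so the existing cultures are a fair test. I will keep the best reproducible producer.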